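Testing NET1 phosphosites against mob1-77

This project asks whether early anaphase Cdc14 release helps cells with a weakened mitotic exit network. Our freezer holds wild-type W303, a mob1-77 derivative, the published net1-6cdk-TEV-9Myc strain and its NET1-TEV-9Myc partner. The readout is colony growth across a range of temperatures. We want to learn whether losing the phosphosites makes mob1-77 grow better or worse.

Most people would cross the published strain and use its tagged partner as the control. However, the tagged mutant reportedly worsens exit mutants that untagged net1-6cdk suppresses, and a tagged wild type misses effects requiring both tag and mutation. Rebuild before crossing.

1. Amplify the substituted region without the tag, so that only the intended changes move.
2. Insert a counterselectable cassette at native NET1 and replace it with that fragment, leaving no scar. Use a diploid, because disrupting NET1 impairs growth, then sporulate it.
3. Sequence the entire gene and its stop codon, because recombination may transfer only some sites.
4. Confirm that Cdc14 stays nucleolar as spindles start elongating, which shows that early release is still blocked.
5. Cross to mob1-77, germinate at a permissive 23°C and genotype by PCR. Verify that mob1-77 singles remain temperature-sensitive, since W303 can carry a dominant suppressor.
6. Spot tenfold dilutions of several doubles and siblings on both sides of the growth limit, so that either direction is visible.

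The tag evidence concerns one allele and is partly unpublished. To check it, compare both NET1 alleles with and without the tag.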